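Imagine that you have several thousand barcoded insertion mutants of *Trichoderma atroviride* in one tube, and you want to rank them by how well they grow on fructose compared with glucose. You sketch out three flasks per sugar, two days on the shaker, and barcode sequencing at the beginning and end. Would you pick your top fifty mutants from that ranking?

I would wait. Shaking seems to promise consistency, yet this fungus's mycelium, scored against the starting pool, gives replicate correlations of roughly 0.1. Harvest new conidia from agar and you get roughly 0.6. We can only guess why, and your ranking compares two sugars, which could reduce the difference.

So put three plates beside each set of flasks, using the same spores and identically prepared starting samples. Score fructose against glucose, then inspect replicate correlation, scatter and the drop in known fructose mutants. If plates keep a clear lead, build your ranking from their spores.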